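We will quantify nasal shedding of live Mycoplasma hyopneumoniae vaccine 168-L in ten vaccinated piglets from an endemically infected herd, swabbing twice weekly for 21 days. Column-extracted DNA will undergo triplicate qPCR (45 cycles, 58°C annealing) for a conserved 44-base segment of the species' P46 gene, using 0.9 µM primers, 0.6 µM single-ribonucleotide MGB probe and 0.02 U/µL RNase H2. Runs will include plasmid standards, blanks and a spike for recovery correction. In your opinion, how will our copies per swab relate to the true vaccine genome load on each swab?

Your target starts in the airway, where vaccine organisms attach to cilia and some travel to the nose. In an endemic herd, field strains take the same route, and piglets can acquire them from sows or penmates before or during your 21 days. Both land on the swab, bind to the column and supply the same conserved P46 sequence. The RNase H2 probe can discriminate only where sequences differ, so it will count both. Unrelated nasal microbes are much less concerning, since they would need to match both primers and the probe.

This contribution need not be small. Nasal vaccine shedding is likely to be low and intermittent, so even modest field shedding could equal it and double your result, or supply the entire signal. Plasmid standards, blanks and the spike would all look normal.

Along the way, some genomes remain in the swab, escape lysis or stay on the column, and mucus may inhibit amplification. Your spike corrects only the losses it shares, so DNA added to the eluate misses swab retention and lysis. Mycoplasmas lack a wall and lyse readily, and a 44-base target tolerates fragmentation, so I would expect a modest downward bias. Field DNA, by contrast, could exceed vaccine DNA by orders of magnitude.

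Your copies per swab will therefore estimate total M. hyopneumoniae DNA and overstate vaccine load wherever field strains are appreciably shed, including positives on swabs containing no vaccine. They will approximate vaccine load only on swabs free of field strains, which this assay cannot identify. Use a target that distinguishes 168-L, validated against this herd's strains and in mixtures, and keep P46 for total load, or else use piglets from a negative herd. Prevaccination swabs and separately housed unvaccinated controls would indicate the background, but cannot correct individual swabs.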